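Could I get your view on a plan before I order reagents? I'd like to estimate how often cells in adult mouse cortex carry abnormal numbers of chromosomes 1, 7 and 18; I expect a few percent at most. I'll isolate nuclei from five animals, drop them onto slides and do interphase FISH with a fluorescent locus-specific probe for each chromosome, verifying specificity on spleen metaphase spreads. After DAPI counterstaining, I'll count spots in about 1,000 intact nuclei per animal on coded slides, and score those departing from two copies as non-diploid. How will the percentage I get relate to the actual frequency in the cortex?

My first thought is how often a normal nucleus will show something other than two spots. One copy can fail to hybridise, two signals can overlap, and a split signal or background speck can look like a third. Even good interphase probes miscount roughly 1–5% of nuclei. Across three chromosomes, that would flag roughly 3–14% of perfectly diploid cells, which equals or exceeds what you hope to measure.

Would your controls remove that? The metaphase spreads show that the probes bind the right chromosomes, but don't give the error rate in cortical nuclei. Coding prevents observer bias, and counting 5,000 nuclei just makes the inflated figure more precise.

I'd order two differently coloured probes at well-separated loci on each chromosome and call a gain or loss only when both agree. Score interphase spleen nuclei alongside to estimate the remaining error.

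With single probes, your percentage will overestimate the real frequency, possibly severalfold, and you could get a few percent even if the cortex had almost no aneuploid cells.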